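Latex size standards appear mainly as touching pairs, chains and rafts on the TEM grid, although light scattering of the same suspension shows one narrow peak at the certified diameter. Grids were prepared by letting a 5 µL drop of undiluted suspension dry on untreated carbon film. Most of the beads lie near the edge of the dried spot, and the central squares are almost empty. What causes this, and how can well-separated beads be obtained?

This is a drying artefact, the coffee ring effect. Evaporation carries beads to the drop's edge, where capillary forces pull them together. Concentrated suspension and poorly wetting carbon make it worse, while the light scattering shows that the stock is fine.

Glow discharge the grid for about 30 seconds and dilute the beads in ultrapure water to roughly 0.01 to 0.1% solids, trying both ends of that range. Apply 3 to 5 µL for a minute, then blot from the edge so that only a thin film dries.

If too few beads stick, or no glow discharger is available, treat the grid with 0.01% polylysine for a minute and rinse before applying them. The positive surface holds the usually negative beads where they land. Dilute further if pairs persist.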